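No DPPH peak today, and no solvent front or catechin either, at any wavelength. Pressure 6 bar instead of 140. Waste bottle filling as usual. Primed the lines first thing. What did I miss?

You most likely left the purge valve open after priming. Solvent then goes straight from the pump to waste, bypassing the injector, column and detector, which explains the 6 bar, the filling bottle and the missing solvent front.

Stop the flow, close the valve and check that the flow setting is back from its priming value. Restart at about 0.2 mL/min and step up to your usual rate. Pressure should return to around 140 bar.

If it stays low, see which tube is feeding the waste bottle:

- If the purge line still drips, the valve isn't sealing. Open and reseat it without forcing it, and replace the seal if that fails. For an automatic valve, check that the software has left purge mode.
- If the detector outlet is flowing, the column is probably bypassed. Check the column selector position, or whether someone has fitted a union in its place.
- If the injector waste or leak drain is flowing, look for a loose fitting before the column, then cycle the injection valve in case it is stuck.

Today's injections may still be sitting in the loop or tubing and will reach the column together, so run a strong solvent wash and a blank. Then equilibrate and confirm with catechin. Remake any DPPH reaction mixtures that have been waiting, as they will have overshot their incubation time.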